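A test that recognizes one version of its target reports other versions as missing. PCR tests for papillomavirus integration, for example, watch for disruption of one short stretch of viral DNA. When the virus enters a chromosome by breaking somewhere else, that stretch survives and the integration goes uncounted.

Likewise, influenza subtyping primers developed largely for bird strains often give nothing from European pig samples, even when virus is abundant and another gene amplifies. The pig strains probably differ where the primers must bind.

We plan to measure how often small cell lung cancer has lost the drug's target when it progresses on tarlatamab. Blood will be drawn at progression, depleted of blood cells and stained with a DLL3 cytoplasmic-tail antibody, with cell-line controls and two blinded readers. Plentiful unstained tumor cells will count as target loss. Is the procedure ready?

This antibody samples one spot, as those primers do, so a changed tail would resemble a vanished protein and inflate our estimate of loss. Sparse pretreatment evidence suggests that splicing can remove tail staining while sparing tarlatamab's extracellular site and the tumor's response, with controls looking normal. Whether it happens at progression needs checking, so amend the procedure:

1. Divide each draw to allow two stains and RNA extraction.
2. Enter tail negatives as "cytoplasmic epitope not detected".
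3. Stain their extracellular domain, first confirming that residual drug does not block the antibody.
4. Sequence the tail-encoding transcript region against a positive control.
5. Score low expression only when both domains are negative and transcript is scarce.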